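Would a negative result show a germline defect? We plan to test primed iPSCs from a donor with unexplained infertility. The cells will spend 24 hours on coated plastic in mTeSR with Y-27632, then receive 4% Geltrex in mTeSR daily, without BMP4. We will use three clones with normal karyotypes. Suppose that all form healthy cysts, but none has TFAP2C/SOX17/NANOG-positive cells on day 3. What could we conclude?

Best answer: You would be inferring that cells cannot take a path after offering it at just one moment, a day after plating. Wherever responsiveness changes over time, a mistimed stimulus and an incapable cell can give identical results.

In your case, even a fertile donor's cells would be expected to fail. Starting the overlay at 24 hours leads to epiblast-like or amniotic cysts without germ cell-like cells, whereas starting at about 2 hours produces them along with amnion-like cells. The basis of this difference is unresolved. You could conclude nothing about the donor, and agreement among three clones would only make the false defect more convincing.

Run a line known to work beside your clones. As the clones are new to this method, compare overlays at 2, 12 and 24 hours, counting marker-positive cells over all cells on day 3. A negative becomes worth pursuing only if it persists with an early overlay while the control succeeds. For that, give 4% Geltrex, mixed cold, at 2 hours with 10 µM Y-27632 still present, and change to inhibitor-free overlay 24 hours after seeding.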